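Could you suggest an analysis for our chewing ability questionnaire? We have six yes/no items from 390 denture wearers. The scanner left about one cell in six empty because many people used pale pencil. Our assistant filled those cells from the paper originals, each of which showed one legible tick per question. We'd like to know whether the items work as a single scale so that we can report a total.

You can run a standard Rasch analysis on the table as it stands. Filled cells cause trouble when they hold best guesses calculated from the person's other responses and the item's difficulty. Such guesses lack natural variation and can make a sound scale fail its fit test. Your assistant copied ticks that participants made themselves, so you have fully observed data.

1. Do the usual transcription spot check, and code every item so that 1 means better chewing.
2. Fit all 390 records by marginal maximum likelihood, using P(1) = 1/(1 + exp(δ − θ)) for item difficulty δ and chewing ability θ.
3. Use Q1 to compare actual and predicted item counts across score groups, reading it at your usual significance level.
4. Report difficulties, scalability H and person separation reliability. If fit is poor, examine the discrepant items for ambiguous or overlapping wording.

Keep the hand-entered values throughout, since blanking them or substituting random draws would waste real answers. If fit and reliability are adequate for your purpose, report the total.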